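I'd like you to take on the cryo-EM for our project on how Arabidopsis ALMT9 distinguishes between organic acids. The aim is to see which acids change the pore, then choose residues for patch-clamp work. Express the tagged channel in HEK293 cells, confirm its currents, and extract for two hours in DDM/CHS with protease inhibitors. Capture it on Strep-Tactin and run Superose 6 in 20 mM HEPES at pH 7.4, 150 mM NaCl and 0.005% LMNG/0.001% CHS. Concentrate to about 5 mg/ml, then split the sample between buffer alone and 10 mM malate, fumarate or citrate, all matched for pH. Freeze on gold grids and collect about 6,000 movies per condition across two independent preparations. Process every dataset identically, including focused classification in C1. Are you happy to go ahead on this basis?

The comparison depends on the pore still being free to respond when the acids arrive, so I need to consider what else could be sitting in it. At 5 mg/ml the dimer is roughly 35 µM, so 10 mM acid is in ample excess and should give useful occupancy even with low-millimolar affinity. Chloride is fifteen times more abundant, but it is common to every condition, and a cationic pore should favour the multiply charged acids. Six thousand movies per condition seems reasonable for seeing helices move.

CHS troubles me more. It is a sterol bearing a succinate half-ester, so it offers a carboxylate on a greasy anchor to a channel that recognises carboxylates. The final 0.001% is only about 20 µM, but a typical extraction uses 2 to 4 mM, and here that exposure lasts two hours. What concentration does the channel actually experience after that? The 0.005% LMNG is about 50 µM, so there are roughly two CHS molecules for every five of detergent, gathered in the micelle against the protein. A 500-fold bulk excess of soluble acid therefore does not guarantee displacement. If the pore is accessible from the membrane, the sterol could lodge there while its succinate occupies the basic residues that bind malate.

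I can't tell whether that happens, but it could give me four misleadingly similar maps. Both preparations would share the artefact, currents recorded before extraction would miss it, and classification cannot recover an absent state.

I'll take the project on with CHS omitted from extraction onwards, using DDM and then LMNG alone, and keep the buffer and three acid conditions. Because stability may suffer, I'll first check a small batch for intact dimers on Superose 6. I'll then collect buffer and malate, confirming that the pore is interpretable before spending microscope time on fumarate and citrate.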